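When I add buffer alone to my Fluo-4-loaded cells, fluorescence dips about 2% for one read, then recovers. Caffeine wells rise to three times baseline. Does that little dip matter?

No, a 2% dip that recovers by the next read is negligible here. Your caffeine response is a 200% increase over baseline, about a hundred times larger. The dip is almost certainly an addition artifact, caused by the liquid briefly disturbing the meniscus or light path, and the prompt recovery argues against cells being washed off.

Take your baseline from the average of several reads just before injection, leaving out the dip, and calculate peak ΔF/F0 as usual. Keep a few buffer-only wells on each plate, with the same volume and injection speed as the caffeine wells. There is no need to correct the traces or repeat anything.

I'd only revisit it if the drop grew much larger or stopped recovering, in which case look for a bare patch under the injector and slow the dispense.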